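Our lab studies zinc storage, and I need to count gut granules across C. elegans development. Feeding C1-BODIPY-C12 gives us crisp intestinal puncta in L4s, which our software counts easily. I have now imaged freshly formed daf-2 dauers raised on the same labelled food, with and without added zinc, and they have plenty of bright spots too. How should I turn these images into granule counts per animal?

Counting those dauer spots would mostly count lipid droplets. This dye highlights gut granules in L4s, but its bright signal in fresh daf-2 dauers comes chiefly from fat stores. Check by crossing in glo-4 to remove gut granules, then imaging day 0 dauers beside your parent strain under each zinc condition, keeping dye and acquisition constant. If the spots remain, granules contribute little, and you need an independent granule marker such as GLO-1::GFP. Only their disappearance would support counting them as granules. An L4 control cannot answer this for dauers.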